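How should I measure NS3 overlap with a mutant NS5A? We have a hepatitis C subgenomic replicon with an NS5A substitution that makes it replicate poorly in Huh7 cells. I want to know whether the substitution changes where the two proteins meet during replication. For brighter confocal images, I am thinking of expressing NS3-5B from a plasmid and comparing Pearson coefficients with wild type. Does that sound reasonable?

Make the main comparison in replicon cells, because some NS5A mutants cluster from plasmids without clustering in replicons. Labs also get different results, so whichever pattern your plasmid gives needs checking there.

Wild type alone won't be enough, since your mutant also differs from it in replication and protein abundance. The most useful addition is an equally impaired mutant from a separate region, preferably two, each with a known RNA replication defect. Avoid neighboring residues, which can share the phenotype.

Confirm by replicon RNA measurement and Western blot that the mutants match on the day you fix. Pick cells at random, compare those with similar total viral staining, and score them blind. Record Pearson coefficient, distance from the nucleus and brightness separately, since two proteins can move together and still overlap.

If a control shifts too, you haven't shown specificity, so try another control and plasmid expression beside wild type. If only yours shifts, and that holds with the second control and independent repeats, report a change that poor replication alone does not explain.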